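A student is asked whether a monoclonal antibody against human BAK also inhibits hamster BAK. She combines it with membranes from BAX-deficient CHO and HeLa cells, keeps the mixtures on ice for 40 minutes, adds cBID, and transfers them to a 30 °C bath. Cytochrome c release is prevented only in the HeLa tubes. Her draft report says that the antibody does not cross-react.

**1. Why is her conclusion premature?**

Hamster BAK might bind slowly on ice, possibly because a loop obstructs the epitope. With cBID already present, warming can trigger irreversible release before binding catches up. The HeLa tubes validate the conditions for human BAK alone.

**2. Which change matters most?**

She should pre-incubate at 30 °C before adding cBID, starting with 0.1 mg/mL antibody for 30 minutes. Both species need parallel iced samples, plus warmed controls lacking cBID, with and without antibody. Because this approach rests on one antibody's behavior, she should confirm on a native gel that binding tracks inhibition, then report her verdict with its conditions.

**3. Suppose warming gives partial protection. Would waiting longer help?**

It helps only until binding plateaus. Assume excess binding sites at C = 1 µM, with kon = 0.001 per µM per second and koff = 0.001 per second, so KD = 1 µM. Reaching 95% of equilibrium takes 3/(kon × C + koff), or 25 minutes. Occupancy levels off at C/(C + KD), or one half, so she would need more antibody.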